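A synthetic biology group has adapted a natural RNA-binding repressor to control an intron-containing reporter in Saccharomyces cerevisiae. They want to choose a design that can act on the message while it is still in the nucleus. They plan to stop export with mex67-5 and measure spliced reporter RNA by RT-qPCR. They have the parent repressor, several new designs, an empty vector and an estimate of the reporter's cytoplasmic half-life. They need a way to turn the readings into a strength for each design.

Delete RRP6 in the export mutant before comparing designs. The reason follows from what makes up each reading.

Let N be the spliced RNA made since the block that survives in the control. Let B be leftover cytoplasmic RNA plus background, assumed for simplicity to be equal between samples. The control reads N + B, and a design with true repression r reads (1 − r)N + B. Apparent repression is therefore rN/(N + B).

In mex67-5 alone, the nuclear exosome can degrade retained RNA and drive N towards zero. Every design then appears ineffective. Removing Rrp6 helps preserve N, while waiting reduces the old RNA in B. This leads to the following procedure.

1. Introduce every plasmid into mex67-5 rrp6Δ, with wild type and both single mutants as controls.

2. Grow selectively at 25°C to early log phase, collect a baseline, and move half to 37°C.

3. Pilot the empty vector at 15, 30, 60 and 120 minutes. The fraction of old message remaining is about 2^(−t/h), for time t and half-life h. Harvest as soon as that fraction is small, provided the spliced signal can still show a severalfold fall. Long heating can reduce it even in rrp6Δ.

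4. Measure spliced and unspliced forms separately against SCR1, within the quantitative PCR range. Both decay, so their ratio alone does not measure splicing.

5. Compute 1 − S(design)/S(empty vector) from normalised spliced RNA at the same strain, temperature and time. Compare with baseline, because constitutive repressors act before the shift.

6. Verify retention by in situ hybridisation. Confirm that the deletion raises the blocked control and that the parent repressor brings it down.

Those checks matter because the evidence is narrow and qualitative, and experience elsewhere is mixed. The deletion is unnecessary if the reporter stays abundant without it, and may be insufficient if Rat1 dominates decay.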